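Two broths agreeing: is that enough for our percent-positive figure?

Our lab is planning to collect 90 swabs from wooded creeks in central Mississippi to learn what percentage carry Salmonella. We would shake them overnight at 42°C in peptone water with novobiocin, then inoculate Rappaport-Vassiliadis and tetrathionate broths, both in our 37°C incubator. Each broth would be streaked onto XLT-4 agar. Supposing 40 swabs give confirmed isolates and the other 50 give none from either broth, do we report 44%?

What stands out is the pairing of a 42°C novobiocin pre-enrichment with broths at 37°C. In southeastern US creek swabs, that combination leaves some Salmonella undetected in both broths at once, so their agreement doesn't establish absence. A fifth of the positives or more can go uncounted. At a loss of one fifth, your supposed 40 would stand for 50.

Plan to streak the pre-enrichment of every double negative directly onto XLT-4. The simplest way to avoid storing cultures is to streak them all on the day you inoculate the broths. Work at biosafety level 2, and incubate the plates for 24–48 hours at 37°C. Purify likely colonies, test them for agglutination with Salmonella antiserum, and take uncertain ones to PCR or mass spectrometry. Note which route produced each isolate.

The number that slip past all three routes is unclear, so describe your figure as the percentage detected by culture. Add the swabs confirmed only by direct plating to your broth positives, divide by 90, and report that as your percentage.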